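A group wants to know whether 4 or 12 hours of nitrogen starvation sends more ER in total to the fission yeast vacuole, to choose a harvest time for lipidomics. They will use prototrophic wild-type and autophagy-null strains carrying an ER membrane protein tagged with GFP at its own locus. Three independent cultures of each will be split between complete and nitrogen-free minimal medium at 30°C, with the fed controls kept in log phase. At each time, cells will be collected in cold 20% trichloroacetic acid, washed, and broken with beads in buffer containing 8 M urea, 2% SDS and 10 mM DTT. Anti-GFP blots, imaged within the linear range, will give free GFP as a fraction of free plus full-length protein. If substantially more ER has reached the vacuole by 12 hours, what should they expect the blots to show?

When tagged ER reaches the vacuole, proteases digest the membrane protein while the compact GFP domain largely survives. Free GFP therefore builds up as a record of delivery, which suits a question about the total. Vacuolar acidity dims its fluorescence, but that does not affect detection by an antibody.

Could free GFP arise after harvest? Starvation increases vacuolar protease activity, and breaking cells releases those enzymes onto intact protein, which could falsely favour the later sample. Here, however, cold 20% trichloroacetic acid stops proteolysis before breakage, and urea, SDS and DTT keep the extract denatured. The autophagy-null strain would reveal cleavage by other routes in living cells, while the log-phase controls establish the fed background.

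The two bands may not be recovered equally, since a membrane protein can extract and transfer less efficiently than soluble GFP. This strong buffer limits extraction losses, and a similar bias at both times would change the fractions without reversing their order. Cell division early in starvation shares both species among daughters without removing either from the culture. New synthesis or proteasomal loss of the tagged protein could shift the denominator, but it would take a large change to conceal substantially greater delivery, and the full-length bands in both strains should give warning of one.

GFP is also not indestructible inside the vacuole. Slow digestion over the extra eight hours would make the later sample understate delivery. To erase a substantial increase, however, destruction would have to roughly keep pace with arrival, and nothing here suggests such rapid loss of a protease-resistant domain. This limits reading the fraction as an exact amount of ER, but the group needs only to rank two times, with three independent cultures and unsaturated bands.

They should expect, with good confidence, a clearly higher free GFP fraction at 12 hours than at 4 in starved wild-type cells, with little or none in the fed and autophagy-null samples. The experiment can go ahead as designed.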